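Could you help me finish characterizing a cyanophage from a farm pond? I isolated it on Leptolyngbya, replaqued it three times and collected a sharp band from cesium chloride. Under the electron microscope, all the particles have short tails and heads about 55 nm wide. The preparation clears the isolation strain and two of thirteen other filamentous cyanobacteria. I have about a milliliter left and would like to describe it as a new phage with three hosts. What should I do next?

Your case for a single phage rests on plaques, density and appearance, with no genome data. Lookalike phages can remain together through all those steps, even within single plaques. This is thinly documented and its frequency is unknown, but attribute the three hosts to the stock until you have checked.

1. Before anything else, treat some of that milliliter with nuclease, extract the packaged DNA and sequence deeply. Assemble all clean reads de novo.
2. Examine every viral contig, comparing coverage and checking unmapped reads. Count circular genomes carrying their own terminase, portal and capsid genes. If one accounts for essentially all viral reads, go to step 5.
3. Otherwise, screen several fresh single-plaque lysates with primers specific to each large terminase gene. Grow and resequence any with one marker. Report co-occurring phages if the markers never part.
4. Search for integrases, repressors and excisionases, and use your primers on uninfected Leptolyngbya to detect a prophage.
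5. Confirm a titer increase on all three strains. With multiple genomes, also measure which ones exceed the inoculum by specific quantitative PCR.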